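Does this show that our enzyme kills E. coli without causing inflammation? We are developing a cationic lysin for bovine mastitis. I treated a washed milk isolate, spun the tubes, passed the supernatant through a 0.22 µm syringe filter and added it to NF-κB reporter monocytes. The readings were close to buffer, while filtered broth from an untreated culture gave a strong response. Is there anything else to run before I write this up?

Your lysate went through a membrane before the monocytes saw it. Cationic lysins may gather lipopolysaccharide, peptidoglycan and DNA into clumps too large for 0.22 µm pores, even in low-binding filters. A severalfold response can disappear entirely at that step. Your broth control contains no lysin, so its activity cannot tell you whether this happened.

Repeat the experiment with unfiltered material, using plates to check that the bacteria are dead.

1. Run a pilot on washed bacteria in endotoxin-free buffer to find a lysin dose and exposure that leave no colonies.
2. Treat a fresh batch and save some whole lysate, since spinning could also remove clumps. Centrifuge the rest briefly and note the settings. Five minutes at 6,000 × g is an unvalidated starting point.
3. Keep most of the supernatant unfiltered, and filter a matched aliquot for comparison.
4. Plate 100 µL of every fraction with residual lysin neutralized. Require no growth after at least a night at 37°C, which gives a detection limit near 10 CFU/mL. If anything grows, treat harder or start with fewer bacteria.
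5. Resuspend the fractions and add 20 µL to about 50,000 monocytes in 180 µL, testing several dilutions in triplicate. Incubate for 20 hours with antibiotics effective against your isolate.
6. Include buffer, lysin alone, untreated culture filtrate and a known agonist. Check monocyte viability, because toxicity also lowers readings. Colony-free sonicate with and without lysin can expose masking.

Divide each signal by the vehicle signal. If the unfiltered fold U is clearly above 1 and readings are in the linear range, the share lost is (U − F)/(U − 1), where F is the filtered fold. Compare whole lysate with supernatant likewise, and trust the less processed sample wherever activity drops. If survivors make filtering unavoidable, report a possible underestimate.

The evidence for this loss is narrow and clumping is unproven, so let your own pairs show whether it applies to E. coli.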